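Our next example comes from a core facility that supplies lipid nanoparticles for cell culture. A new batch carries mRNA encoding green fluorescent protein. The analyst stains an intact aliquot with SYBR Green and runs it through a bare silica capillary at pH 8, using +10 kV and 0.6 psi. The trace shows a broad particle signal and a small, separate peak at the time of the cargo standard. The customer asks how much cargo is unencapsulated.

Before integrating, ask whether free cargo could be hiding beneath the particles. That happens with plasmid DNA. Stained DNA particles and free plasmid have similar mobilities, and under positive voltage with pressure they reach the detector together. For such a sample, you would suppress electroosmotic flow and reverse the voltage.

This batch contains mRNA, however, which resolves from the particles under these very conditions. The separate peak matching the standard is what we expect. The analyst should keep the bare capillary and positive voltage and carry on.

She integrates the free mRNA peak and converts its area to a concentration using matrix-matched mRNA standards. She then measures a fully disrupted aliquot against its own matched standards to obtain the total. After correcting both for dilution, she reports 100 × free concentration / total concentration. As always, she uses concentrations because cargo inside a particle gives less signal than exposed cargo.

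Changing polarity would gain her nothing here, and it would sacrifice detail about particle subpopulations that is useful when comparing batches.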